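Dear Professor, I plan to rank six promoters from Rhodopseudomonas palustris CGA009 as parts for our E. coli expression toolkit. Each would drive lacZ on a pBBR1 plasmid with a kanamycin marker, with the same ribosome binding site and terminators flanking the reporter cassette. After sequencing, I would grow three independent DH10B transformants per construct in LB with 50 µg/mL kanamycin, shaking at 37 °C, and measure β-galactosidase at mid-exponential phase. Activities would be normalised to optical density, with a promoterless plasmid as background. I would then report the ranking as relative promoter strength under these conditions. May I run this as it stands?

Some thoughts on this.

The first thing I wonder about is the change of host. R. palustris is a GC-rich alphaproteobacterium, and its promoters may depend on sigma factors or activators that E. coli lacks. Some could be nearly silent, and others might initiate at a different position. That would undermine a claim about their native strengths, but you are choosing parts for E. coli, so their behaviour in E. coli is exactly what you need.

Next, the reporter requires a host with little activity of its own. DH10B makes no functional β-galactosidase by itself, and full-length lacZ needs no complementation. pBBR1 replicates well there, and kanamycin at 50 µg/mL is routine. Transcription entering from the backbone should be limited by your terminators, with any remainder estimated by the promoterless plasmid.

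A shared ribosome binding site does not guarantee identical translation, because different promoter fragments can produce different leaders that affect RNA folding and stability. That matters if you want absolute initiation rates. For a toolkit, the leader travels with the fragment, and output in a fixed cassette is the usual working definition of strength.

Finally, a very strong promoter could slow growth or alter plasmid copy number. The moderate copy number of pBBR1 makes this a smaller concern, particularly for foreign promoters more likely to be weak than overwhelming. Sampling at the same growth phase and normalising to optical density handles ordinary growth differences, and three independent transformants should expose an aberrant clone. Promoters that cannot be distinguished from each other or from background would simply be reported that way.

Yes, you may run it as it stands. I see no likely failure specific to this design, and I am confident that it can support a ranking under the conditions you state.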